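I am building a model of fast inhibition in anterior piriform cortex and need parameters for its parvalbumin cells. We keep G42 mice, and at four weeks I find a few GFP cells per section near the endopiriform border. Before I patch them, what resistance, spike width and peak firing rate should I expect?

Most people would take neocortical G42 values and add generous margins. However, such sparse, deep labeling can signal another cell type. Expect adapting neurons near 450 MΩ, with 1 ms spikes and peak rates around 70 Hz, so borrowed resistance would be about sevenfold too low. The evidence is limited, so check with 10 pA steps, compare against neocortical GFP cells in the same slices and against piriform PV-Cre cells, and stain for parvalbumin. Unless the two piriform groups match, take your model's fast-spiking parameters from PV-Cre.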